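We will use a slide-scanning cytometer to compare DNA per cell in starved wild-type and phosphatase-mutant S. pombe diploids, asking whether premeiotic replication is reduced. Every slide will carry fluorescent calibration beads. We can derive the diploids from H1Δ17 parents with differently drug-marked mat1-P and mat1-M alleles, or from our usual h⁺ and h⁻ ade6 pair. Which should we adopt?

Review: Lamp drift would be most readers' concern, but the beads on each slide allow for it.

What matters more is whether the selection guarantees that the cells being tallied can respond. When it does not, a count of those left behind combines cells that were blocked with cells that were never eligible.

Diploids selected through ade6 include some that mate and some that express a single mating type, probably as a result of mat1 switching. Imaging may let you reject mating pairs, but a lone single-type cell at 2C should look just like a replication failure. I would therefore expect the scanner also to overstate any block.

Adopt the first pair. Both parents must carry nonswitching H1Δ17 and the phosphatase mutation. Select with both antibiotics so that each mat1 allele is retained, and use fresh colonies. On the first slides, map3 and mam1 reporters should confirm that starved cells express both types.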